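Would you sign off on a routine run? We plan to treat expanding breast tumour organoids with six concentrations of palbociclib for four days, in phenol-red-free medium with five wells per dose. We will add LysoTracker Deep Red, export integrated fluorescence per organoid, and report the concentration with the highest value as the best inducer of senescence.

Before you book the microscope, notice that your treatment changes how much there is to measure. A readout that grows with some side property will flatter the samples that have most of it. Bacteriologists see this when ranking surfactants by the halo around a colony: a strain can come first despite a weaker extract, probably because its product spreads farther through agar.

For you, the side property is organoid size. The least inhibited organoids will contain the most cells, so an ineffective concentration could be named the best inducer, and an effective one discarded.

In prostate cancer spheroids treated for a few days, total Deep Red is a measure of viability. It comes from the living outer layers and declines with dose much as ATP does, with no senescence peak. I suspect the same in your organoids, although a different model and drug could behave otherwise.

Run one pilot plate first. Use 20 nM dye, follow uptake to choose a fixed reading time, and export area and mean intensity too. Plot total against size in the vehicle wells, compare treated and control organoids of similar size, and measure ATP in the imaged wells. If the summed signal falls with ATP, label it viability and choose your dose with an independent senescence assay.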